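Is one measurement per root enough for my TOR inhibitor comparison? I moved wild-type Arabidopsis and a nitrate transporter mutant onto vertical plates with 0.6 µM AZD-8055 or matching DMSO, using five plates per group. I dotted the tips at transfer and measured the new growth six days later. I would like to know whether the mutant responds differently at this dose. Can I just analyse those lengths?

Best answer: Yes, you can. Final lengths mislead when a drug stops working partway through, as rapamycin can after a day or two on agar, possibly by precipitating. You used AZD-8055, which gives sustained inhibition, so six days of growth represent its effect fairly.

Divide each genotype's mean growth on the drug by its own DMSO mean to show the size of the response. Then test the genotype-by-treatment interaction on log growth, including plate as a random effect. That tells you whether the proportional inhibition differs, and your existing measurements are all it needs.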